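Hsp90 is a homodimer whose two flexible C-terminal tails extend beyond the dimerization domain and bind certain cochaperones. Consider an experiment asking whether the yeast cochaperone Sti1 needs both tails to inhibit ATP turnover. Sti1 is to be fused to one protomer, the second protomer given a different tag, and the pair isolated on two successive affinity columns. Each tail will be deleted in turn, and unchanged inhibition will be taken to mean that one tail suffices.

That inference requires the protomers to remain paired as designed throughout the measurement, which affinity purification cannot guarantee. Removing a binding element can destabilize a tethered complex even when the dimer interface is spared. The bacterial MglA–MglB fusion, deprived of its tethered subunit's binding region, partly reassorts into free full-length dimers and oversized assemblies. It still releases GDP at close to the normal rate, although other assays reveal a clear defect. An Hsp90 fusion need not do the same, but it should be examined.

Prepare the full-length fusion, both single deletions and the double deletion, along with unfused controls. Keep each in ATPase buffer at the working concentration and temperature for as long as a measurement takes. Then separate it by gel filtration and establish what each peak contains, using light scattering or the ratio of the two chains on a gel. Compare the variants with the full-length fusion in a second functional assay as well.

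Conclude that one tail suffices for Sti1 only from a single-deletion dimer that both stays paired and remains inhibited.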